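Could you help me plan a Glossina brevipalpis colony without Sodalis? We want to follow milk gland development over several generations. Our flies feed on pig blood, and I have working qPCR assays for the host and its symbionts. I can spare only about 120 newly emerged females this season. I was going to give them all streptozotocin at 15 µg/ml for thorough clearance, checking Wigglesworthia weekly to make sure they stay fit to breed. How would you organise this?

I would lower the dose before committing any flies. In G. morsitans morsitans, anything from 2.5 to 20 µg/ml leaves Wigglesworthia untouched but causes the ovaries to atrophy, ending production after the first larva. Your weekly checks would miss that. Continuous feeding at 0.5 µg/ml keeps those flies productive and clears their offspring, although the evidence covers only one colony on horse blood.

For your species and blood, divide some females among 0, 0.25, 0.5 and 1 µg/ml. Dose every meal from emergence, on alternate days, and mate them at three to four days old. Follow larvae per living female through two cycles or more. If a group stops depositing, examine its ovaries and measure Wigglesworthia to help separate toxicity from symbiont loss.

Save all pupae by dose and cycle. Screen the offspring with Sodalis qPCR and microaerophilic culture, including untreated positives, and compare other symbionts per host genome with same-age controls. Scale up the lowest dose giving clearance and lasting fecundity. Breed cleared offspring together on plain blood, test their progeny and rescreen every fortnight.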